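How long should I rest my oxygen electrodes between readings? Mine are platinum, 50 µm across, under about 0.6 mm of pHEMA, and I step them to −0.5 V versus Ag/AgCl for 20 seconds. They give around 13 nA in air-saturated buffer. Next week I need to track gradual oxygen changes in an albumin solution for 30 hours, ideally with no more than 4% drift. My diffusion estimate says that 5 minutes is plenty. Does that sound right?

I would use an hour. Your estimate covers oxygen replenishment, but these electrodes can also gain signal as pulses accumulate. A working figure is 0.1% per pulse, so your 360 readings could add roughly a third to the current with no change in oxygen. Thirty hourly readings would add about 3%.

Here is how to settle the schedule.

1. Consider what the coating can resolve. Yours needs a little under 40 minutes for a 90% response, so 5-minute sampling buys very little. Brief events would require a quicker membrane.

2. Cap the pulse count using interval ≥ kT/E. With k = 0.1% per pulse, a duration T of 1,800 minutes and a tolerance E of 4%, you should go no faster than every 45 minutes.

3. Verify k, since it is a rough figure for one sensor design. Use protein-free buffer at steady oxygen and temperature for the full 30 hours, with three or more sensors at 45 minutes and a separate three or more at 60. Take the mean magnitude over the closing 5 seconds of each pulse and regress it on time in minutes. Then k = 100 × slope × interval / initial magnitude. Matching values support a fixed cost per pulse.

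4. Stretch the interval if either drift or disagreement between sensors is too large. Subtracting one drift curve from everything is unreliable, because frequently pulsed sensors gain different amounts.

5. Test the albumin separately, using infrequent pulses and a plain buffer control. Protein can remove something like a fifth of the sensitivity in a day, which alone would exceed your tolerance. It can also conceal the pulsing gain, so a flat trace in albumin does not establish stability.

6. Record the air-saturated current at both ends of the experiment. A higher final value suggests pulsing drift, while a lower one suggests fouling.

Repeat the drift check if you change the gel, voltage or pulse duration.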